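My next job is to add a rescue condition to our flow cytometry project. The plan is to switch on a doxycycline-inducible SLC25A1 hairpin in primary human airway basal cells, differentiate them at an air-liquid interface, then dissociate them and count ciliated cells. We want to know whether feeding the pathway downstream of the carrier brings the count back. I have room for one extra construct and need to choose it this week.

ACSS2 tempts me, but overexpressing it with acetate pushes ciliated differentiation below that of SLC25A1 knockdown alone in these cells. It does lift total acetyl-CoA in basal cells, so that assay would falsely reassure me. An inducible hairpin and a cytometer give me no reason to expect better.

I need to get citrate in, and basal cells have hardly any of the importer SLC13A5. I'll express it, split the cultures between plain and citrate-supplemented medium, and check that cellular citrate increases. At about three weeks, I'll look for partial recovery of ciliated counts, backed by FOXJ1 mRNA. My one construct will be SLC13A5.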